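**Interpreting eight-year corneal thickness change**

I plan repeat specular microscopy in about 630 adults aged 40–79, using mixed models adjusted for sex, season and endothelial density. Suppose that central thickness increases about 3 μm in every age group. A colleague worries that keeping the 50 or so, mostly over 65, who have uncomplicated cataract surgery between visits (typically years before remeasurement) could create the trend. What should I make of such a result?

I can see why surgery comes up, since it removes some endothelial cells and makes the cornea swell. But the operated participants are only about 8% of the cohort. To create a 3 μm overall rise by themselves, they would need lasting thickening of roughly 38 μm each. That is plausible in the first days after surgery, but after an uncomplicated operation thickness usually returns close to baseline within weeks to months. Even a persistent 5 μm would add only about 0.4 μm to the cohort mean.

The age pattern also argues against it. If roughly a fifth of the older participants had surgery, that same 5 μm would add about 1 μm in their groups and almost nothing among people in their forties. Surgery cannot explain an equal rise in groups where hardly anyone had it.

I also consider the instrument, because 3 μm is only about 0.6% of corneal thickness, and a small calibration offset would affect every age alike. Nothing described indicates such a shift, and a steady biological change would also look uniform, but I would confirm from the device, software and calibration records that the visits are comparable before attributing the change specifically to ageing.

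I would read the result as a small average increase in measured central thickness, about 0.4 μm per year, that is not created by cataract surgery and has little clinical importance for an individual. I would keep the operated participants, since dropping them selects for healthier older eyes, and show a secondary analysis without them. I expect that to move the overall estimate by only a few tenths of a micrometre.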